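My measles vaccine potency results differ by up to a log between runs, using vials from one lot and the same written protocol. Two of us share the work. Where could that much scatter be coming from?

My best bet is a difference in how the two of you handle the reconstituted vaccine or read the endpoint. A well-controlled CCID50 assay usually repeats within about 0.3 to 0.5 log, so a full log should be fixable. First plot your existing results by operator, date and cell passage. Two clusters suggest technique, while shared swings suggest cells or reagents.

I'd check these in order:

1. Handling after reconstitution. Measles virus loses titer in warmth and light. Use the same diluent and volume, keep it cold and shaded, and plate each vial within about 30 minutes.

2. Scoring. Small syncytia near the endpoint are easily missed, and early reads run low. Fix one final reading day within your protocol's window, agree on photographs of borderline wells, and use one calculation sheet.

3. Dilution technique. Carryover inflates titers, and mixing errors compound. Change tips at every step, mix the same way, and check both sets of pipettes by weighing water.

4. Cell condition. Overgrown or high-passage Vero cells can vary in sensitivity. Standardize the seeding count, passage range and serum lot, and test for mycoplasma.

5. Assay design. Tenfold steps with few wells give coarse estimates. Half-log steps with eight to ten wells each, averaged over three vials, will tighten them.

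The quickest test is to reconstitute one vial, split it, and each titrate it in duplicate at the same time on the same cell suspension. Then both read every plate blind. Disagreement on the same plate is scoring, while a consistent gap between your plates is dilution or plating. If everything agrees, repeat with separate vials and your usual timing and cell preparations.

Include a reference vaccine in every run if you don't already. If it moves with your samples, the assay is responsible. If it holds steady while they scatter, look at vial storage, seals and shrunken cakes, and ask the manufacturer to test retained vials.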